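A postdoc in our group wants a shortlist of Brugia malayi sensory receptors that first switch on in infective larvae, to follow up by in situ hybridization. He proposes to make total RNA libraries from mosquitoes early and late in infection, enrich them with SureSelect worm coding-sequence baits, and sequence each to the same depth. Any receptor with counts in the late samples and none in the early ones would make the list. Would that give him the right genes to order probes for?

The shortlist depends on what a zero means, and this preparation makes zeros unreliable. Total RNA captures of B. malayi from mosquitoes contain plenty of rRNA, leaving only about a fifth to a third of worm reads as coding. Weak transcripts, which receptors often are, can go undetected. Early samples also hold less worm RNA, so a receptor expressed throughout could appear to switch on late.

He should expect to select poly(A) RNA before capture. That all but removes the rRNA, whereas staying with total RNA takes roughly two to six times the reads for matching coding counts. The outcome is not the same in every lab, so I recommend this order of work.

1. Choose a coding total at which a faint receptor would be seen. A transcript making up two per million coding reads needs 5 million of them to average ten counts.
2. Lightly sequence a total RNA capture from the early sample with the least worm material.
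3. Map to host and parasite in one pass, preserving multimappers, since removing them hides repeated rRNA genes. Omit any gene overlapping rRNA from the coding total.
4. Compute the depth as coding goal / (fraction mapped to worm × fraction of worm reads that are coding). If it is affordable, the original preparation can stay.
5. If rRNA puts it out of reach, take 1,000 ng of the same RNA through poly(A) selection and hybridize 200 ng of the library at 65 °C for 24 hours. Switch both stages if the yield improves. If neither works, investigate worm abundance, baits and gene models.
6. Sequence fully, then plot detected genes against subsampled depth.

Where the early curves are still rising, he should sequence further before calling anything absent. Once they plateau and the coding goal is met, he can order probes for the receptors that remain specific to the late samples.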